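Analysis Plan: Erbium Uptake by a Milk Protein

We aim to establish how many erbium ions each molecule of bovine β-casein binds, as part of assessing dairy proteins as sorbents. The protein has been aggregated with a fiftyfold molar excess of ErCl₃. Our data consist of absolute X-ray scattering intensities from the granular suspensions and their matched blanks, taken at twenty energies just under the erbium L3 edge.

We will fit the nonresonant, cross and resonant terms jointly to spheres of three intermixed components: casein·Erₓ, protein-free ErCl₃ and water. Both solutes will have adjustable, physically bounded densities and volume fractions. Total erbium density will equal x·n_complex + n_salt, where n denotes number density, and our endpoint will be x alone. A homogeneous sphere would credit accumulated salt to casein despite blank subtraction, potentially overstating binding by an order of magnitude. Since the split is not unique and support comes from one peptide, we will verify x by assaying metal and protein in washed pellets.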